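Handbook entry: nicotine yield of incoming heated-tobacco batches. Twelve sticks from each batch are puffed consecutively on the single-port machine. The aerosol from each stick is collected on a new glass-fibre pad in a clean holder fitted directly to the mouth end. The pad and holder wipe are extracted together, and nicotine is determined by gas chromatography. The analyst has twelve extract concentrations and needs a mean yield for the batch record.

The pad sits directly at the mouth end and is replaced for every stick, so all twelve results can be used. Run order matters when nicotine must cross shared tubing and a filter to reach an online analyser. Deposits there can absorb more and more nicotine, making later sticks read low and late, and only the earliest sticks on a clean path are then trusted. Here, the deposit is itself the sample, and the ordinary calculation applies.

1. Check the calibration standards and a blank pad, because an error in either would affect every result.
2. Multiply each blank-corrected concentration by the extract volume and any dilution factor. This gives the yield per stick, since each extract represents one stick.
3. Retain every stick unless a fault, such as a leak or an interrupted heating cycle, was recorded. The twelfth met the same clean surfaces as the first.
4. Report the mean, standard deviation, number of sticks and puffing regime, so that batches can be compared on equal terms.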